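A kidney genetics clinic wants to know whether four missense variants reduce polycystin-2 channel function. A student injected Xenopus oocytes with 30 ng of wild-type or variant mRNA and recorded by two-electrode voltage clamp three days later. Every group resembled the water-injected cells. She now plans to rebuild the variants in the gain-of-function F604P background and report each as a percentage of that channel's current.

**1. What do her recordings say about the variants?**

They say nothing yet, because loss of function can only be judged against a working reference. Wild-type polycystin-2 looks silent at days 3–5, even with 90 ng of mRNA, but that dose can give measurable current at day 7.

**2. What should she do next?**

She should inject 90 ng of each original construct and wait seven days, keeping water-injected oocytes alongside. In buffered 100 mM NaCl without added calcium, she should hold at −50 mV, step from −100 to +100 mV and compare background-subtracted currents. Since the timing comes from one laboratory, she should first verify that wild type exceeds background and is suppressed by the dominant-negative mutant D643K, co-injected 1:1. Staining an extracellular tag in unpermeabilized cells will show whether a weak variant reaches the surface.

**3. Why not use F604P?**

It differs from wild type in more than gating, and can even respond to polycystin-1 in the opposite direction. A variant's effect in that background may therefore misrepresent the patient's protein.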